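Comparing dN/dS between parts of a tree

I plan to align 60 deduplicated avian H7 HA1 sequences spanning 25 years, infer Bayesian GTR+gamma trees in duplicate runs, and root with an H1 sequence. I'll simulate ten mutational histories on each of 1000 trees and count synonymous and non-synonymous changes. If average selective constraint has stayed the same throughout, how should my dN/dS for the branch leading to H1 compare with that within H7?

Mutational mapping draws histories consistent with the observed sequences, tree and substitution model. On short branches, most changed sites have changed once, so the counts are reliable. On very long branches, they depend heavily on the model's ability to infer changes that have been overwritten.

Could saturation be severe enough to matter here? Within H7, 60 sequences divide the history into mostly short branches, so it should be modest. H1 and H7, however, belong to different HA groups and share only roughly 35–40% of their HA1 amino acids. Under purifying selection, that much protein divergence implies several substitutions per synonymous site, with no intermediate sequences to reveal them. Synonymous differences have plateaued, while the slower non-synonymous differences have continued to accumulate.

GTR+gamma corrects for some repeated hits, but it does not distinguish synonymous from non-synonymous rates and cannot recover the erased information. Its histories will tend to contain too few synonymous changes relative to replacements. More trees and simulations only reproduce that bias more precisely.

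Your estimated dN/dS should therefore be higher on the H1 branch than within H7, probably substantially, even with unchanged constraint. Do not interpret this as relaxed or positive selection. Exclude that branch from the counts, and root with a closer relative such as H15 or with sampling dates, restricting comparisons to branches where synonymous change remains measurable.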